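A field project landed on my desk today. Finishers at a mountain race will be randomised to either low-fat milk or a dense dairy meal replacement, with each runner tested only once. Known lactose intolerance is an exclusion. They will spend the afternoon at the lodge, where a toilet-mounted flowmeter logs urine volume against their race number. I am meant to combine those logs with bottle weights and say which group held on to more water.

A urine log misses water that leaves through the bowel, however accurate the meter is. After a race, even habitual milk drinkers may fail to absorb a dense carbohydrate load, which then carries water into the stool. The meal replacement group could pass less urine and be no better hydrated. Randomisation will not rescue me, because the drink itself would cause the extra loss.

So I need a precise scale beside that toilet. Runners will empty their bladders, weigh themselves, defecate and weigh again. I will record consistency, enter zero for those who pass nothing, and message everyone later about diarrhoea.

From each runner's water intake, excluding drink solids, I will deduct urine, estimated sweat and respiratory losses, and stool mass multiplied by 0.75 to 0.90. With no paired visits, I must compare groups, plotting everyone in case a few upset guts explain the gap. If the lead switches across those fractions, I cannot name a winner. Evidence on this effect's size is slim, so my own weighings must settle it.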